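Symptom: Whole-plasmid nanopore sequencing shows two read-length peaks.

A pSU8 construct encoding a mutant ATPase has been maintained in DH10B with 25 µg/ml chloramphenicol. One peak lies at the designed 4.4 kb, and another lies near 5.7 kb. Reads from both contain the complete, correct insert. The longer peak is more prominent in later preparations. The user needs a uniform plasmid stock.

Restart from an unaffected clone at about 10 µg/ml chloramphenicol in plates and broth, checking that this suppresses untransformed cells. Keep passages few. With burdensome inserts, even routine doses can select plasmids carrying host IS10 just upstream of cat, probably because it raises resistance. The backbone gains 1.3 kb while the insert stays correct, so insert checks miss it and stronger selection is likely to enrich it. Confirm by examining that region in the longer reads. Dose evidence is sparse and protection is incomplete, so size each new preparation.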